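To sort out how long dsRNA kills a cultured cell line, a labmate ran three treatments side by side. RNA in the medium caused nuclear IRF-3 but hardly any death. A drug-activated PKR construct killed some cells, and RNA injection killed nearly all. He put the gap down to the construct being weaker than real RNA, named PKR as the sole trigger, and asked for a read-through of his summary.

The missing treatment is external RNA plus activated PKR in the same well. Nuclear IRF-3 already shows that the cells detect external RNA. They may survive because cFLIP holds back caspase 8 downstream of TLR3 and TRIF. This inhibitor needs constant replacement, which PKR prevents by shutting down translation.

He should first increase the activating drug to see whether killing levels off. Then he should apply it with and without 5 µg/ml poly I:C, including RNA-only, vehicle and kinase-dead controls. If A and B are the separate surviving fractions relative to vehicle, independent action predicts A × B. Survival below this points to cooperation, and removing TRIF should erase the excess death.

To examine the mechanism, he can blot both cFLIP isoforms and cleaved caspase 8. Knocking down cFLIP should make external RNA lethal, while overexpression should partly rescue the combination.

Finally, he must compare injection time courses in PKR, TRIF and double knockouts. This cooperation is known from HeLa and needs checking in his line.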